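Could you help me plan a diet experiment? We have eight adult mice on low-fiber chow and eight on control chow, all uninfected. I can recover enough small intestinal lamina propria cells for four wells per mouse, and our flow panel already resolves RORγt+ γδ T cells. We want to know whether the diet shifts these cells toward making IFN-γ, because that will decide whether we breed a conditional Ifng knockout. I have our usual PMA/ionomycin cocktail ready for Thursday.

Before Thursday, get mouse IL-23, because these cells need three hours with it before your cocktail. PMA/ionomycin alone draws almost no IFN-γ from them, so both diets could look negative and you might abandon the knockout for the wrong reason. IL-12 is a poor substitute. It reveals fewer producers, mainly by missing cells that make IL-17A and IFN-γ together.

1. Divide each preparation among four wells in complete medium at 37°C, processing both diets side by side. All concentrations below are final.
2. Give the first well IL-23 at 40 ng/mL and the second IL-12 at 20 ng/mL. Leave the others unprimed. Incubate for 3 hours without a transport inhibitor.
3. Add PMA at 50 ng/mL and ionomycin at 750 ng/mL to the first three wells. Add monensin (GolgiStop, 1 µL/mL) to all four, and incubate for another 3.5 hours.
4. Wash in cold PBS and stain for viability and surface markers. Fix, permeabilize and stain for RORγt, IL-17A and IFN-γ.
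5. Calculate 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, then subtract that mouse's monensin-only percentage.
6. Compare diets using the IL-23 wells, with one value per mouse. Report both subsets as well as the total, and name the stimulus.

Your control mice should show clear double producers with IL-23 and negligible IFN-γ without priming. If the primed wells are blank, check IL-23 activity and Tbet expression, since the response requires Tbet. Good IL-17A staining shows activation but cannot tell you that priming worked.

Evidence for the advantage over IL-12 is limited, so use the second well to measure it in your colony. The doses and timings work, though they may not be optimal. Base your breeding decision on the IL-23 comparison, remembering that it measures inducible capacity and does not establish secretion in the animal.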